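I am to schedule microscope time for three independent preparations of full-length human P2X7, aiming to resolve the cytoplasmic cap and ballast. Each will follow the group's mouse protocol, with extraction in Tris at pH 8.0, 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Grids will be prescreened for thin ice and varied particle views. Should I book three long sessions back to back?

Preferred orientation is the obvious threat to a booking, but prescreening should catch it. What I notice instead is that every replicate inherits a setting chosen for something else. If that setting disadvantages my subject, repetition just reproduces the disadvantage. I remember that sampling time points at random obscures the activity pattern of recorded grid cells while helping simple simulations, so more random draws would never make that contest fair.

My equivalent is the mouse extraction. I could get three agreeing maps with good extracellular and transmembrane domains and almost no cytoplasmic density, then wrongly call the region flexible.

Human P2X7 needs more CHS than the rodent receptors, so I will extract in 40 mM DDM with about 17 mM CHS. Since that figure rests on qualitative experience, I will book one short session first and run 3D classification. If many particles lack the cytoplasmic domains despite an intact band on the gel, I will revisit CHS. Once the complete class is well populated, I will book the long sessions.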